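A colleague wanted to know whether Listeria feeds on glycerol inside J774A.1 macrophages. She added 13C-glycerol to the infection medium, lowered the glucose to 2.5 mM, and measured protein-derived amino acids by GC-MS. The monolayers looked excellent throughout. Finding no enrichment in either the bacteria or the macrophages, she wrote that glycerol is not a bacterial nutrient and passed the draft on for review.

The blank host fraction suggests that the tracer never arrived, so her conclusion does not follow. Even that little glucose can abolish glycerol labelling in healthy cultures. She should grow the cells with glucose, wash at infection, and switch to glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine. Harvesting after about six hours limits the harm from withdrawal. Bacterial enrichment well above the host's would then suggest direct use. Evidence for this interference is limited, so she should run her original medium alongside.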